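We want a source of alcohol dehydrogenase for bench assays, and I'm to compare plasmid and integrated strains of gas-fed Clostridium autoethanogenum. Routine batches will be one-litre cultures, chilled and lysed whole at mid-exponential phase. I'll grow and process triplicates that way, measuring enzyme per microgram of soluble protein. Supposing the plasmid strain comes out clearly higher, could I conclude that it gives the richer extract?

Unequal cell mass is the first objection most people would make, but normalising to soluble protein covers it. What catches my eye is that I'm picking a strain from young cultures. That goes wrong when the cells have work left to do after sampling and the ranking shifts in the meantime. In alcohol fermentations, strains that start level can diverge by stationary phase, with plasmid expression sinking despite antibiotic for reasons still unknown. For that job I'd harvest as growth levels off.

But our batches have no afterwards. They end at mid-exponential phase, and my sample is the very material we'll use. None of these cells will ever reach the plateau.

So yes, I could conclude that the plasmid strain gives the richer extract under our routine conditions. I'll harvest at mid-exponential phase as planned, pellet cold, and choose on the triplicate means.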